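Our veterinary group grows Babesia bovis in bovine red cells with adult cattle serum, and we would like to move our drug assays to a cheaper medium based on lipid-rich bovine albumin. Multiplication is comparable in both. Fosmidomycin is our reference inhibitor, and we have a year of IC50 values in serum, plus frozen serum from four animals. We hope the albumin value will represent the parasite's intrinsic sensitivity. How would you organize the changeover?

Treat the albumin IC50 as specific to that medium. Lipid-rich albumin contains geranylgeraniol, which the related parasite Plasmodium falciparum can salvage when fosmidomycin blocks isoprenoid synthesis. For that species, even 10% human plasma is protective, and delipidation lowers the IC50 roughly threefold, probably by removing this prenol. Equal multiplication will not expose such an effect, because salvage is dispensable without the drug. Whether Babesia behaves similarly needs checking.

First, keep half of each animal's serum whole and delipidate the other half. Dialyze off the solvent. Try 30 µM palmitate, 30 µM oleate and 6 µM cholesterol in the delipidated medium, confirming that this supports Babesia.

Next, assay those pairs alongside albumin medium with one batch of red cells. Start the delipidated series around a third of your historical IC50, with twofold steps spanning sixteenfold each way. Summarize each animal's IC50(whole)/IC50(delipidated) on a log scale.

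Finally, add 5 µM geranylgeraniol to another albumin arm, with a vehicle control and higher drug concentrations. A rising IC50 would support salvage.

Establish a fresh reference range in albumin. Avoid calling even the delipidated result intrinsic, because residual lipid or red cells may still provide prenols.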